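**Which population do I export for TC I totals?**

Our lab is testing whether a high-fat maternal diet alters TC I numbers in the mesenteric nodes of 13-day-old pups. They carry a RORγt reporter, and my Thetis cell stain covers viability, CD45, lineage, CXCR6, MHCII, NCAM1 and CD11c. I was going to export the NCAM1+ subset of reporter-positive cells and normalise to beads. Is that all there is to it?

**Best answer**

Remove the reporter requirement first. RORγt is so faint in TC I that you should expect it to hide almost half of them in these samples. Switching to RORγt-Cre fate mapping won't bring most of those back.

From live CD45+ single cells, export the entire lineage-negative, CXCR6−, MHCII-high, NCAM1+ population, placing the NCAM1 cutoff with a fluorescence-minus-one control. Normalise that to your beads and the fraction stained, and give the reporter split separately. Don't just double your original figure, because diet might change RORγt levels without changing how many cells there are.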